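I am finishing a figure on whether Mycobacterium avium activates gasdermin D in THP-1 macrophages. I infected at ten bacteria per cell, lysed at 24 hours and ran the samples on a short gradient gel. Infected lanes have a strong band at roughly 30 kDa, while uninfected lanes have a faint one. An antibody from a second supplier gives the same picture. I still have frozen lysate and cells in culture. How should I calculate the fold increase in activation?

The usual approach is to measure everything near 30 kDa and treat the second antibody as confirmation, but this can count two fragments as one. THP-1 cells carrying mycobacteria can produce a closely spaced pair that a short gel merges. Only the upper member matches the pore-forming fragment, yet different antibodies detect both. If the two are equally intense, you would report twice the true amount in your infected lanes.

First, prepare a positive control from your own differentiated cells. Give them four hours of LPS at 100 ng/mL and 30 minutes of nigericin at 20 µM, then lyse them. Everything else depends on this sample. Without it, your legend can claim only "an approximately 30 kDa GSDMD fragment."

Second, run 20 µg each of control, infected and 24-hour uninfected lysate side by side on one 12% Bis-Tris gel. Extend the run and shorten the exposure until a gap of 1–2 kDa would be visible.

Third, select the band that travels with the control fragment, rather than automatically taking the top one. Add a lane of mixed control and infected lysate if the match is doubtful. The pair has been described only narrowly and may not occur in your infection. One sharp, aligned band can be measured as usual.

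Fourth, calculate fold change as (selected band/actin in infected cells) divided by (selected band/actin in uninfected cells). Should your faint uninfected signal prove to be background, present band/actin alone. Give any second band its own value and call it unassigned, because nobody has shown it to be inactive.

Finally, label the axis as cleavage. A claim about virulence would need a nonpathogenic comparator such as M. smegmatis, which can also produce both bands. A claim about pyroptosis would need reduced LDH release or dye uptake after gasdermin D knockout, with comparable bacterial uptake.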